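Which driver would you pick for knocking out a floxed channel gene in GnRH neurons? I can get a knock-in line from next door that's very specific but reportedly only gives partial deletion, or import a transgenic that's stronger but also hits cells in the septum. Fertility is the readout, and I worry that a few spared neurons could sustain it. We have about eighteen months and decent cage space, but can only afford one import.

I'd import the transgenic. Your worry is justified, as roughly a tenth of the normal GnRH population can sustain male fertility, and females need only somewhat more. Normal fertility after partial deletion would tell you very little, whereas septal deletion is something you can control for. Before paying, ask for evidence of deletion at a real floxed gene, and check whether your channel is expressed in the septum.

1. Start the import now, allowing three to six months, and borrow the knock-in meanwhile as your specificity check. Keep it heterozygous at first, in case the insertion affects Gnrh1.
2. Breed both drivers toward flox/null, so each cell needs only one recombination, provided channel heterozygotes are fertile. You can make the null with a germline deleter from a local colony. Cross Cre-positive +/null mice to fl/fl mates, which gives a quarter knockouts and avoids breeding from potentially infertile animals. Genotype for unintended germline deletion too.
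3. By about month twelve, measure channel loss in GnRH neurons in three or four mice per line, using exon-specific in situ or recordings. Aim for over 90 to 95%, and don't rely on a reporter. Count the GnRH neurons as well, to separate cell loss from dysfunction.
4. Pair eight to ten mice per sex and genotype with proven partners for three to four months, using Cre-negative flox/null and Cre-only controls. Also track puberty, estrous cycles, LH pulses and the surge, which can reveal defects that litter counts miss.

A matching phenotype in both lines makes a strong case for GnRH neurons. If only the transgenic shows it, inject AAV-Cre into the lateral septum of floxed adults, checking that GnRH neurons are spared, though this won't exclude a developmental effect.

I'd choose the knock-in alone if the channel is abundant in the septum and your neighbors can show near-complete deletion over a null allele. If its deletion stays partial, a second Cre copy may help, provided the insertion preserves Gnrh1 and homozygous Cre-only controls have normal puberty and fertility. That doesn't work for every driver and floxed gene, so compare channel loss with one and two copies before relying on it.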